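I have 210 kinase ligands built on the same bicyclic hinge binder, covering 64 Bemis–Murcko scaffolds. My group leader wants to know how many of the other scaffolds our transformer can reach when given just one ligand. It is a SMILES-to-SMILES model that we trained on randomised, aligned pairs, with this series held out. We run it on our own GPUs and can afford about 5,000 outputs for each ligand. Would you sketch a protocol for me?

Most people would submit canonical SMILES, then try starting the strings at atoms all over the molecule to get more variety. Both choices often put a peripheral group first. A model trained on aligned pairs sees many examples with matching openings, and as it writes from left to right it seems to keep the beginning and change the rest. You could spend most of your budget preserving a side ring while destroying the hinge binder.

Put your effort into writing the hinge binder first. With sampling, that can give several times the recall of canonical input.

1. Write a substructure query for the bicycle and match it in all 210 ligands.
2. Shuffle each ligand's numbering many times using RenumberAtoms in RDKit, and export with canonical=False.
3. Read _smilesAtomOutputOrder to see where the matched atoms landed. Accept strings that open with the complete core, or those that finish it earliest if branches are unavoidable. A string can start in the core and leave it immediately, so check every core atom.
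4. Use one accepted string per ligand. Dividing the budget among several is untested.
5. Have the decoder treat the opening core tokens as its own output so far. Make sure they neither fix a substituent nor shut off a site you want explored. Expect a modest further gain.
6. Take your 5,000 outputs by multinomial sampling at temperature 1.2, pruning strings that can no longer become valid.
7. For each ligand, count how many of the other 63 scaffolds appear and divide by 63. Average those fractions, and give pooled recovery separately.

The explanation is inferred and the evidence is slim. Before the full run, try canonical, randomly rooted, core-first and forced-prefix inputs on a dozen ligands, with both sampling and beam search at your real budget. Look for higher core retention together with higher recall.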